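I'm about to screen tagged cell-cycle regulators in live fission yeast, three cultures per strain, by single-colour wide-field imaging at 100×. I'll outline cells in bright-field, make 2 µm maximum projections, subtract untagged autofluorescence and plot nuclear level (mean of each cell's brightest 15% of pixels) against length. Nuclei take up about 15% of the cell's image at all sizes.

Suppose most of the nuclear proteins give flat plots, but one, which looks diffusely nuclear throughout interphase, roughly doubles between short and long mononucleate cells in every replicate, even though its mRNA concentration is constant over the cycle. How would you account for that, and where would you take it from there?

Consider first what else could make a longer cell's nucleus look brighter. Wide-field imaging collects light from above and below focus, so a larger nucleus gives somewhat more signal at the same concentration. Doubling its volume adds only about 26% to its depth, however, and your other nuclear proteins would share the effect. Their flat plots also argue against the medium, mounting surface, illumination or background subtraction creating the trend. With a constant nuclear area fraction and diffuse signal, the brightest 15% of pixels samples the same compartment throughout.

The tag deserves separate thought because it takes time to become fluorescent. A protein destroyed at mitosis and rapidly replaced could keep brightening after its concentration had levelled off. To produce a sustained doubling, though, maturation would have to occupy much of the roughly two-hour interphase. A fast green tag, maturing in roughly 10 to 30 minutes, would mainly delay the start of the curve. A tag can also disturb a regulator's function or turnover, but normal growth and division length would make a large disturbance unlikely.

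I would read this as a real, roughly twofold rise in nuclear concentration, controlled after transcription. Constant mRNA is no contradiction: a protein cleared at mitosis can accumulate throughout the next cycle with steady synthesis, as expected of a cyclin such as Cdc13. Increasing translation, stability or nuclear retention could also do it.

Next, follow single cells through division to look for the reset, and compare whole-cell with nuclear intensity to separate accumulation from redistribution. Confirm abundance by immunoblotting synchronised cells, ideally detecting the untagged protein. Then uncouple size from age, using different birth lengths or size mutants, since a correlation with length could reflect either. Finally, vary the gene's dosage and see whether division length shifts, which tests whether the rise helps time mitosis.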